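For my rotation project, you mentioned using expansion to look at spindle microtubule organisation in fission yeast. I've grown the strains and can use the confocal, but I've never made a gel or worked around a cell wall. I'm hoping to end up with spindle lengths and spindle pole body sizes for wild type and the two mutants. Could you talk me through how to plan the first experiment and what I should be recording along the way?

Start with wild type alone, following a published fission yeast U-ExM protocol, and practise casting an empty gel first. Allow three days.

Fix log-phase cells in about 3.7% formaldehyde, then digest the wall with Zymolyase in 1.2 M sorbitol buffer. Try three digestion times and check with calcofluor, because leftover wall prevents expansion. Anchor in acrylamide/formaldehyde (both toxic), gel, denature at 95°C for 90 minutes and expand. Stain for tubulin, adding NHS ester for pole bodies, then re-expand and image z-stacks on polylysine-coated glass.

Record culture density, treatment times, gel diameters, voxel size, mitotic stage and cell widths before and after expansion (expect roughly fourfold). Then process all strains together in three independent repeats, measuring spindles pole to pole in 3D. Individual structures may expand more or less than the gel or cell, so check corrected spindle lengths against unexpanded cells at the same stage. Treat pole body sizes as relative unless you can calibrate them against electron microscopy.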